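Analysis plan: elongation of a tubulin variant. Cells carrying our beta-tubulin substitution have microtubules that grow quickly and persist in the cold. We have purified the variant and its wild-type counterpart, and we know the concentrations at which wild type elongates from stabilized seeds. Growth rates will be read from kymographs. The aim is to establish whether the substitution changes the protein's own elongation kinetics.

At wild-type concentrations, this variant may assemble in solution and leave seeds bare. We will therefore first dilute it stepwise, unmixed, to well below the wild-type range. Wherever it grows measurably, we will fit rate against concentration as v = kC − b, comparing the slopes k (apparent on-rates) if the two ranges do not overlap. Only if every concentration fails will we compare a 1:1 variant and wild-type blend with pure wild type at equal totals, chosen so that the wild-type half alone cannot grow. Because blending has limited support, we will verify that control directly.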